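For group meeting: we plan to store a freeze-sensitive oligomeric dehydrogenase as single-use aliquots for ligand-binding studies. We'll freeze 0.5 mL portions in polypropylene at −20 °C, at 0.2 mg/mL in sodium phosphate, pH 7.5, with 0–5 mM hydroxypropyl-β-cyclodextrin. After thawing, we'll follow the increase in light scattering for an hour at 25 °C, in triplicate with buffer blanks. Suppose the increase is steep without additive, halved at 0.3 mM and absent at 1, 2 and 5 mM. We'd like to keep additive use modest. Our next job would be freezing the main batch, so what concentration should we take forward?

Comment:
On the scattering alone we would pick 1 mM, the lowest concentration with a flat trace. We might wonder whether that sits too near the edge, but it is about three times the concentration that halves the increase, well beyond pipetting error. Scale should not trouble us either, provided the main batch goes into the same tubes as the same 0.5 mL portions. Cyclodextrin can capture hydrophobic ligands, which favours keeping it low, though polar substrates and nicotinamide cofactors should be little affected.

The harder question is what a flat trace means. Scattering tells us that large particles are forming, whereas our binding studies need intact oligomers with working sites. A signal that stops rising shows only that the particles are no longer changing much during our hour at 25 °C. What happened before that hour? A tube of intact enzyme and a tube of stable aggregates formed during freezing would both read flat, so none of 1, 2 or 5 mM is yet shown to protect anything.

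Logic takes us no further than that. From experimental results, covering few proteins, it appears that this cyclodextrin can halt aggregate growth near 1 mM while rescuing almost nothing, with precipitation prevented only at around 75 mM. Other proteins do benefit from low doses, for reasons that are unclear, so we can't borrow either figure.

The main batch should wait while we measure the precipitated fraction from zero to roughly 100 mM, comparing protein absorbance after a high-speed spin with that of never-frozen enzyme. We'll choose the lowest dose at which the loss disappears, and check activity there, since soluble enzyme need not have working sites.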